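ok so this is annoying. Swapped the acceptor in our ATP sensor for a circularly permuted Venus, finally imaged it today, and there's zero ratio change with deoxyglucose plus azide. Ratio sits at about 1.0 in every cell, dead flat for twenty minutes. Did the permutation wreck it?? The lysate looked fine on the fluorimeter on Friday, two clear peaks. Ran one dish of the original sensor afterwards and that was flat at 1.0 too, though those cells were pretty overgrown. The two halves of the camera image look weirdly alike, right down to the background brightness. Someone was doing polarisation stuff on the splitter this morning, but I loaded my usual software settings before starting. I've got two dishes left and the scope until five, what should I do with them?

Don't use either dish yet. I suspect the splitter still has polarisation optics in it, so both halves see the same colours. That would explain the matching backgrounds and both sensors sitting at 1.0, and loading software settings won't swap a manual cube.

1. Check the splitter, ideally with this morning's user. Restore the CFP/YFP dichroic, usually around 505 nm, and emission filters near 480 and 535 nm.
2. Test it with dilute fluorescein or a YFP-only sample, which should be much brighter in the yellow half. If the halves still match, check that the software isn't reading the same region twice.
3. Realign the halves and take fresh backgrounds.
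4. Once the channels differ, record five minutes of baseline on one dish, then add 10 mM deoxyglucose and 5 to 10 mM azide in glucose-free medium. With an ATeam-type sensor, yellow over cyan should fall within twenty minutes.
5. If it responds, repeat with the last dish. If not, use that dish with fresh inhibitors.

If you can't restore the splitter by five, bypass it and take sequential images with separate emission filters, or save the dishes.

Nothing so far convicts the permutation. Friday's two peaks are encouraging but don't prove ATP sensing, so test desalted lysate with and without 5 to 10 mM MgATP if the cells stay flat.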